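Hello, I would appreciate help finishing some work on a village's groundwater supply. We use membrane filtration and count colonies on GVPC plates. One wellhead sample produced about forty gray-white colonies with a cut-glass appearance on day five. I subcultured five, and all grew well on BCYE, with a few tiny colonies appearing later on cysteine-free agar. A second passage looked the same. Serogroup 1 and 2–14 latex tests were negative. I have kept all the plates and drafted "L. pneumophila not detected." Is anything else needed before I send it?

Please change the draft to "presumptive L. pneumophila, identification pending." Some environmental L. pneumophila keep growing weakly without cysteine through subculture and also react with neither latex reagent. Those are properties of the organism, so both tests can reject it whether it came from a filter or a Legiolert tray. With your typical colonies, I would proceed as follows.

First, submit the five isolates for MALDI-MS in duplicate, using a library that covers Legionella. Accept a species match when at least one score exceeds 2.00. A return of "no identification" leaves the question open.

Alternatively, use an L. pneumophila-specific mip qPCR. For tray fluid, the preparation is to pellet 1 mL at 13,000 × g for two minutes, resuspend in 200 µL of water, heat for ten minutes at 95°C, and add 1 µL per 10 µL reaction. You would start from a light colony suspension, so verify that adaptation with positive, negative and inhibition controls.

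If either method identifies the species, report it as confirmed and describe the unusual reactions. When mip is positive and the serogroup 1 marker srkA is negative, add "non-serogroup 1." Should your prescribed plate method require cysteine dependence, give that result beside the identification.

If these picks do not confirm, test other suspect colonies, including those from other filtered volumes. Dismiss the growth only after these also fail, ideally with another organism identified. Without access to species testing, leave the report presumptive.

Should the count exceed your action level, seek agreement from both methods. Check any latex-positive picks as well, since latex can give false serogroup 1 reactions.

The evidence for this behavior comes from groundwater trays in one region and may involve a single strain. Its frequency on filter plates is unknown, so save your isolates and let their identification decide the report.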